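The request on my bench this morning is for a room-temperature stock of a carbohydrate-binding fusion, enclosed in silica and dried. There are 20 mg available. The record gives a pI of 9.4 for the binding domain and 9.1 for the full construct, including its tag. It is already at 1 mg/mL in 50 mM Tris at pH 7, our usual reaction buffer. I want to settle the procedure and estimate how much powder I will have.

Is there any reason to change buffers? Tris can fail when the protein as a whole is acidic or near neutral, even if one domain is basic, probably through poor attraction to negatively charged silica. That is when I would reach for glycine. Here the entire construct has a pI of 9.1, so it is positively charged at pH 7 and fits the standard recipe. I am staying with Tris.

I will begin with the routine 1 mL pilot and a buffer blank, adding prehydrolysed tetraethyl orthosilicate at 1:50. Once an hour has passed, I will centrifuge at 14,500 × g, wash the pellet in water and measure protein in the two liquids. Capture is one minus their combined share of the starting mass.

Provided that looks good, the remainder gets the same reaction. I will collect it on a 0.7 μm glass-fibre filter, check the filtrate for protein, wash, and allow 24–48 hours to dry. At roughly 2.5–3.5 mg per milligram of protein, I should plan for about 50–65 mg of powder. Binding after storage and release will still need checking.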